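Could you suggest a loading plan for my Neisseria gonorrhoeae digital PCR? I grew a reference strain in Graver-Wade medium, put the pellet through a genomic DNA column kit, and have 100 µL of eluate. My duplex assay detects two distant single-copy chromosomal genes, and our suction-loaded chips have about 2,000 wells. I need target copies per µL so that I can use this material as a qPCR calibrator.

Combine the sample with the master mix in a tube and load it normally. Loading order matters when you are counting intact gonococci, because PCR reagents can burst them before partitioning and spread each cell's targets among wells. Your column preparation has already opened the cells, so there are none to protect.

1. Make a few dilutions of the eluate, aiming to put one near 0.5 to 1 copy per well.
2. Mix each with primers, probes and master mix at a final 1x. Include a no-template control.
3. Load, seal with oil and run your normal cycling program.
4. For each gene, calculate copies per well as −ln(q), where q is the fraction of wells negative for that gene.
5. Divide by the well volume in µL and multiply by the total dilution, including dilution into the reaction.

The two genes should give similar concentrations, and the dilutions should agree after correction. Count every positive well for each gene. Single positives are expected because extraction shears the chromosome, and they are valid copies for your calibrator.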